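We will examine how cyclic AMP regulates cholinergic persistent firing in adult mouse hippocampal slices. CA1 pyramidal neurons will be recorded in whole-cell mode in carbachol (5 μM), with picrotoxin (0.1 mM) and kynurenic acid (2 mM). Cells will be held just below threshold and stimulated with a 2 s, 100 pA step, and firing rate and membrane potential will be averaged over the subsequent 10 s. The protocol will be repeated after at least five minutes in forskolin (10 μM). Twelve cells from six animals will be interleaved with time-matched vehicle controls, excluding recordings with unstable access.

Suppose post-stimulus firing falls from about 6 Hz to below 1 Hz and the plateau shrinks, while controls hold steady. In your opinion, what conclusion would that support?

Using forskolin to raise cyclic AMP, an approach established in membranes, cells and tissue preparations, depends on responsive adenylyl cyclases, available ATP and adequate drug access. Adult CA1 neurons have suitable cyclases, a conventional pipette solution supplies ATP, and lipophilic forskolin reaches superficial cells in a slice within minutes. Whole-cell dialysis could erode the signalling needed for persistent firing, but steady, interleaved vehicle controls show that rundown cannot account for a fall of more than 80%.

The method also assumes that forskolin has no important direct action on the readout. That deserves thought in neurons because it can block some voltage-gated potassium channels and affect nicotinic receptors independently of cyclic AMP. These actions generally become more prominent at tens of micromolar, however. Partial potassium channel block would tend to favour depolarisation, and this plateau is principally muscarinic. At 10 μM, such effects are unlikely to explain near abolition.

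A slice also contains a network, and forskolin increases transmitter release. Picrotoxin and kynurenic acid largely remove fast synaptic transmission, leaving little scope for that route to dominate. The smaller plateau, from the same holding potential, fits a reduction in the net inward current sustaining firing, provided the step still evokes a comparable spike train.

The result would support the conclusion that forskolin, most likely by raising cyclic AMP, suppresses cholinergic persistent firing and its underlying plateau in CA1 pyramidal neurons, largely independently of fast synaptic transmission. It would not yet identify protein kinase A, a particular channel or the natural transmitter involved. Cyclase-inactive 1,9-dideoxyforskolin would strengthen the attribution, and a protein kinase A inhibitor in the pipette would test the next step in the pathway.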